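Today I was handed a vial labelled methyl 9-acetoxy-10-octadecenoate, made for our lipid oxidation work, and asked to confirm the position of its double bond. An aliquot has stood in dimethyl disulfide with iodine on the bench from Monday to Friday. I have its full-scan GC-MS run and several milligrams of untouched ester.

If the label is right, the acetate is allylic, so adding 94 to 354 would send me after the wrong product. Most of the reaction should replace acetate with SMe and leave an alkene. I'll extract 342 first, then 436 for the tris(methylthio) compounds, which stay minor even after four days.

The groups flanking carbons 9 to 11 weigh 157 and 99. Adding 86 predicts thioether ions at m/z 243 and 185, and adding 60 predicts tris ions at 217 and 159. Sulfur can occupy either end of the unit, so I expect two isomers from one ester. I'll step through each peak for overlap.

That still cannot distinguish the labelled compound from the 11-acetoxy-9-ene. I'll hydrogenate fresh ester over Adams' catalyst before any hydrolysis, acetylate and methylate as needed, and read the alpha-cleavage ions. Oxygen at carbon 9 would establish the 10,11 bond.

The corresponding free alcohol would mainly give the normal bis adduct, although acid hydrolysis would turn that mostly into thioethers too.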